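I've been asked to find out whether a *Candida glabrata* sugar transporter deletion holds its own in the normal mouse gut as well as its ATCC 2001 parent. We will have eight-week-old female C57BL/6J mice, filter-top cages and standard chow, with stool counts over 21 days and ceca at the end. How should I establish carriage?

Holding its own implies rivals, so whatever I do to help the yeast settle could change the test. Weakening a resident community frees food and space, and a poor competitor may then do as well as a good one.

Here the tempting help is an antibiotic, and the rivals are bacteria that may want the same sugar. Even one drug could make my mutant look healthy, and I would wrongly call the transporter dispensable.

Can I do without it? Untreated mice can carry the yeast for three weeks at around 10³ CFU/g of cecum, but that rests on one facility. Elsewhere similar doses can disappear in 2–6 days, for unknown reasons, so I need to find out what happens here.

I'll start with wild type in several cages on plain water, giving one gavage of 10⁸ cells and housing saline controls separately. I'll collect stool on days 1, 3, 7, 10, 14, 17 and 21, then the cecum. With 50 mg in 1 mL, plating 0.1 mL undiluted gives just five colonies at that burden, so I'll spread extra plates.

If most mice plateau and remain positive on day 21 while controls stay negative, I'll add the mutant and report the fraction positive alongside log CFU/g. Otherwise I'll check viability and my detection limit, prepared to find that the clearance is real.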